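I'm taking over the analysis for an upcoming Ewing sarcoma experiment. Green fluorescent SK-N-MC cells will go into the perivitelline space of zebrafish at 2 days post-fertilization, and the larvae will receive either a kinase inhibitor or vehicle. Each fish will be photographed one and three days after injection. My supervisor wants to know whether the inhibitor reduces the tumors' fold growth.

Could two time points mislead me? I would worry in yolk, where Ewing sarcoma nearly disappears and B16 melanoma at 31 °C reverses course after day 3. But our grafts are perivitelline, and Ewing sarcoma expands there over this interval. The ordinary ratio fits.

I'll calculate burden as projected area × mean fluorescence, calibrated to cell number. Since engraftment varies from lab to lab, I'll confirm growth in the vehicle fish as I go. Then I'll divide day 3 by day 1 for each larva and compare the two groups.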